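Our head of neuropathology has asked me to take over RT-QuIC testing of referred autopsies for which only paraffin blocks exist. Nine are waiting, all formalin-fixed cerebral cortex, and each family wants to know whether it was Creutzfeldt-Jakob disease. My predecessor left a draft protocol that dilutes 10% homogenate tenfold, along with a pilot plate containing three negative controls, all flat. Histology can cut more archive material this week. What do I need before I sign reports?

That draft loads 10⁻² tissue. Dewaxed cortex should amplify there, so inhibition isn't my main worry. False positives are. Negatives stay quiet at that strength in some laboratories, but three controls could easily miss an occasional reaction in ours.

My first conversation must be with histology. For each block they should shave off the exposed surface with an unused blade, then change blades again to collect my sections. Otherwise a previous case's prions could end up in my tube.

Next I'll titrate dozens of negatives and some positives, weak ones included, from 10⁻² to 10⁻⁸, matched for formic acid treatment. Any reacting negative gets cleanly recut before I choose settings, or I might dilute away weak cases just to hide contamination.

I'll adopt whichever dilution separates the groups best, beginning with 10⁻⁴, a thousandfold dilution of the homogenate. A positive needs at least two of four wells rising and an average peak above the negatives' mean plus five standard deviations. A lone well means four more, judged together, and a recut if suspicious, since carry-over can survive repetition. Once independent known blocks confirm these settings, I can test the nine.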